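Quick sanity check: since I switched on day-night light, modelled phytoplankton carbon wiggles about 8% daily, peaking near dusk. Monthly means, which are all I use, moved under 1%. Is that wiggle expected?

Yes, that is expected. Phytoplankton fix carbon only in daylight, while grazing, respiration and mortality continue through the night, so biomass peaks near dusk and bottoms out around dawn. An 8% swing is reasonable for growth rates of a few tenths per day, and with monthly means shifting under 1%, you can carry on.

Just make sure those means are accumulated over every time step, or from output spaced evenly through the day. One snapshot at the same hour each day could bias them by up to about 4% if your 8% is peak to trough.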